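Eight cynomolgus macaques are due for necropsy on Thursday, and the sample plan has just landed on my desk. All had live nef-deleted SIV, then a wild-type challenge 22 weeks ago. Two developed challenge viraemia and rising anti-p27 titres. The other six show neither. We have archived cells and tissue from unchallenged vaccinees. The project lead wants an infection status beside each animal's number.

I should test mesenteric node T cells for Nef memory and stain spleen for wild-type Nef, alongside strain-specific tissue PCR. An infection suppressed months ago could leave PCR negative and titres flat, yet still show through the protein missing from the vaccine. That means keeping cells alive on Thursday as well as fixing tissue.

Once I have confirmed that the deletion is intact, I will pool only peptides absent from the vaccine, using 15-mers overlapping by 11. Stimulation takes about 14 hours at 5 µg/ml with costimulation and secretion blocked. I will measure IFN-γ, TNF-α and IL-2 in CD4 and CD8 T cells, subtract medium-only values, and provisionally accept responses above 0.01%. Low counts or higher control values will push that limit up. Slides get scored blind against controls. Neither test has established accuracy, so the archived vaccinees matter.

Any of the six with reproducible traces goes down as "probable controlled or cleared infection", apart from the two overt cases, without implying active replication. Complete negatives become "no evidence of infection", and doubtful ones stay indeterminate.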